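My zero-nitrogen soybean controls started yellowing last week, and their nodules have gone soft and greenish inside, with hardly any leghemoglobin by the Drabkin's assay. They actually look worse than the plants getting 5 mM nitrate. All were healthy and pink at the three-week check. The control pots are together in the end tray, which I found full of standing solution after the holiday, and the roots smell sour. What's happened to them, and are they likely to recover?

They have almost certainly been waterlogged. Standing solution starves roots and nodules of oxygen, and the sour smell comes from fermentation and decay. The green color is leghemoglobin breaking down as the nodules senesce. Your controls depended entirely on those nodules, so they are now short of nitrogen too, while the nitrate plants have another supply.

The soft, green nodules will not recover, but the plants may. Tip out two or three pots and rinse the roots. If the crown and taproot are firm, with some white laterals or pink nodules near the surface, expect new roots within about a week and useful new nodules in two to three weeks. Brown roots whose outer layer slips off, a dark lesion climbing the stem or persistent wilting suggest that rot has set in, and I'd discard those plants.

For the rest, empty and clean the tray, flush the pots once with fresh nitrogen-free solution and raise them on a grid to drain. Water again only when the surface starts to dry. If the medium still smells after a few days, repot into fresh perlite and vermiculite. Reinoculate with Bradyrhizobium either way, and judge recovery by the new leaves, since the oldest yellow ones may drop. A feed or two with 1 to 2 mM nitrate will help any you only want for seed.

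Even if they recover, they are no longer valid controls, because flooding is confounded with nitrogen treatment and their new nodules will be younger. Any measurements from the three-week check still stand, but for later comparisons I'd resow both groups now. If some controls escaped the flooding, use those for a provisional comparison only.

Next time, randomize the treatments across trays and keep every pot raised above the runoff, which also stops nitrate reaching the controls. Drill an overflow hole in each tray below the level of the pot bases, so that holiday watering can't flood them again.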